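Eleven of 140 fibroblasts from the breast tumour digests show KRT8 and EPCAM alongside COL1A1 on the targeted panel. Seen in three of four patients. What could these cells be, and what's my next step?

My best bet is fibroblasts with a tumour cell or fragment attached. Breast digests rarely dissociate completely, and a shared processing artefact could easily affect 8% of cells across several patients. Next comes free RNA from lysed tumour cells. Carcinoma cells in partial epithelial to mesenchymal transition are possible, but need more evidence than these three genes.

Start by comparing the eleven with clean fibroblasts and epithelial cells from the same patient. Doublets should carry both programmes at close to normal levels, so look for DCN, LUM and PDGFRA alongside KRT18, KRT19 and CDH1, as your panel allows. Carryover gives weak signals from only the most abundant epithelial genes, often with traces in other fibroblasts. Transitioning tumour cells should retain several epithelial genes and gain VIM or FN1 without the full fibroblast programme.

If you have index sort data or capture images, check those cells for high pulse width, surface EpCAM or a second cell. Also check how many cells the fourth patient contributed, since at this frequency finding none among 20 would be unremarkable.

For the next digest, add DNase and an extra wash, filter just before sorting, and use strict singlet and viability gates. Include wells of cell-free supernatant to measure background RNA. Sort EpCAM-positive events from the fibroblast gate separately, putting some on a slide, so you can see what they are without discarding a potentially real population.

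If they still look like single cells, do RNA in situ hybridisation for COL1A1 with KRT8 and EPCAM on sections from the same tumours, using a membrane stain to separate neighbours. The strongest test of origin is a known tumour alteration in those cells, such as ERBB2 amplification or a PIK3CA mutation. Meanwhile, flag the eleven and run your fibroblast analysis with and without them.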